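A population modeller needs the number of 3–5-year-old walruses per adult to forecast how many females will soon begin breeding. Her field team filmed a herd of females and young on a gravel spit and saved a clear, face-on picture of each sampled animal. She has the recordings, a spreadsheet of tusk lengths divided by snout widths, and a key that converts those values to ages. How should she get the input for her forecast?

Most people would apply the key to the spreadsheet and count. But consider how each number arose. A nodding walrus tips its tusk, of length L, out of the image plane by an angle θ, while snout width W stays unchanged. Thus

observed ratio = (L/W) × cos θ.

Because cosine never exceeds one, nodding can only lower the ratio. At 25 degrees, easily missed in a lone picture, 0.69 reads as 0.63, below the adult threshold of 0.65. Each such animal leaves her denominator and joins her numerator, exaggerating the supply of future breeders twice over.

The error vanishes as θ approaches zero, so she should compare frames for about 40 seconds either side of every picture and remeasure where the tusk is most nearly perpendicular to the line of sight. She should then count ages 0–2, 3–5 and 6+, placing unmeasurable animals visually where possible.

Pooling alone can leave a substantial minority of apparent 3–5-year-olds who are adults. That share is too poorly known to serve as a correction, but forecasting from both sets of measurements will show how much frame choice matters.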